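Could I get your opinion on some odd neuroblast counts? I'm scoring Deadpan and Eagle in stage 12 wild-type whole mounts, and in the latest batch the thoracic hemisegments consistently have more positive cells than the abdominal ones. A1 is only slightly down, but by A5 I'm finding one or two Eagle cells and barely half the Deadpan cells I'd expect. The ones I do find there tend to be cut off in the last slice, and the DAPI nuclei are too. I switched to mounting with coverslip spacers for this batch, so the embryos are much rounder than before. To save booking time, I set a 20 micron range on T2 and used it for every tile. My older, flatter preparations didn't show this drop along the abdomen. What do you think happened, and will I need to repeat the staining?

Your stacks almost certainly stop too soon, and you shouldn't need to restain. The rounder embryos curve out of the 20 micron range set on T2, which explains why both the neuroblasts and the DAPI nuclei are cut off in the last slice.

- Reimage one embryo at A5, extending the stack until you are past the neuroblast layer. The missing cells should reappear. Expect the thorax to stay slightly ahead, as it normally has about 30 neuroblasts per hemisegment against 27, with five Eagle-positive against four (counting the abdominal NB6-4 glioblast).
- For the rest, set limits per tile, or use one range covering the deepest segment, with about 5 microns spare at each end.
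- If the germ band curls too far around the posterior end, roll the embryo or remount with thinner spacers.

Discard counts from truncated hemisegments, including A1 if it is cut off, and keep the slides dark at 4°C until your next booking.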